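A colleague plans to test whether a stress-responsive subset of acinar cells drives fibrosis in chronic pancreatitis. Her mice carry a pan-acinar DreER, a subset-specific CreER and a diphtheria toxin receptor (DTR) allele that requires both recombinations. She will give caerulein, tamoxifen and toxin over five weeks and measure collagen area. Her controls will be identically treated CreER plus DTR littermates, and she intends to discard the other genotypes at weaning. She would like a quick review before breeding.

The matched dosing is good, but she should keep the DreER plus DTR pups. In CCl4-injured liver, mice with Alb-DreERT2 and a double-stop DTR allele show very mild fibrosis outside the pericentral injury after four weeks of tamoxifen and toxin, whether or not they carry p16-CreERT2. Controls without the broad driver lack it. Pancreas could differ, but a similar background would hide part of a benefit or make harmless ablation look damaging.

She need not settle whether the remaining stop is leaky or Dre sometimes excises it, since either would operate in DreER plus DTR mice. That makes them the likeliest match for her ablation group.

I recommend running a few through all five weeks of caerulein and tamoxifen, split between toxin and vehicle, alongside toxin-treated Dre-negative mice. Someone blind to group should score collagen region by region. A toxin-dependent excess near her expected effect would justify trying less toxin and measuring fibrosis and clearance again. I would approve the plan with fully treated DreER plus DTR littermates as the main comparator and her original control retained.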